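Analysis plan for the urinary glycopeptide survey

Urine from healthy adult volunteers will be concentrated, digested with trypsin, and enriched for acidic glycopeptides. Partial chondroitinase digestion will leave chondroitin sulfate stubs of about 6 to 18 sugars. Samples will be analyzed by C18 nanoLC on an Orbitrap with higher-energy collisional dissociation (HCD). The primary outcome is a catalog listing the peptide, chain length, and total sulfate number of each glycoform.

Each sample will receive one positive-mode run with gentle nanospray near 1.8 kV. HCD will identify peptides but will not determine sulfation, because it strips sulfate extensively. Ionization appears to remove little, so negative scans would cost sequencing time unnecessarily.

Sulfate number will equal (M − peptide − 993.2809 − 379.1115k)/79.9568, where M is the adduct-corrected neutral precursor mass and k counts disaccharides beyond six sugars.

Because supporting evidence is limited to one setup, bikunin will serve as an internal check. Substantially less than one sulfate per GalNAc will prompt softer source settings and reporting of existing counts as minimums.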